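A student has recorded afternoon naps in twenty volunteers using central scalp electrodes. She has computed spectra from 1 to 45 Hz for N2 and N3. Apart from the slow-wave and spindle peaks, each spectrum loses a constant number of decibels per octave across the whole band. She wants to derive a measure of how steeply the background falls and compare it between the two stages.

A background that plateaus and then decays obeys P = 10^b/(k + f^χ). Differentiating gives the log-log slope −χf^χ/(k + f^χ). When the knee, k^(1/χ), lies within the band, as is typical intracranially, moving it changes a fitted slope without changing χ.

Here the loss per octave is constant, so k is negligible throughout the band. The expression reduces to log10 P = b − χ·log10 f, and the ordinary slope estimates −χ directly. She should fit that line while allowing for peaks, then compare each volunteer's N2 and N3 exponents with a paired test.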